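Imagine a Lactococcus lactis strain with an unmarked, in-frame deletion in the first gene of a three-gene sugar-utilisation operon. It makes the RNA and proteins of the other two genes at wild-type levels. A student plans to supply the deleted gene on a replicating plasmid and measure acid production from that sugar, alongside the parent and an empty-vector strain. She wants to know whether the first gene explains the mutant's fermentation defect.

**1. When can rescue by a single gene mislead?**

It can mislead when the mutation silences downstream genes, because the plasmid can bring back one of their proteins too. Cel48F returns this way in a Clostridium cellulolyticum cipC mutant.

**2. Could that happen here?**

No. This mutant already makes normal amounts of downstream RNA and protein, so nothing downstream is waiting to be restored.

**3. How should she proceed?**

She should run the planned comparison. If acid production recovers with the gene but not with empty vector, she should credit the gene.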